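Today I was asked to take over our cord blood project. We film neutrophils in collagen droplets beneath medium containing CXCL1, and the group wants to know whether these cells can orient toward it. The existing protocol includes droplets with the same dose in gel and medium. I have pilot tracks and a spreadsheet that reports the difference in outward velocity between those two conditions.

The spreadsheet assumes that matching doses abolishes the gradient. I cannot assume that. Collagen might sequester CXCL1, leaving more available outside, so the reference cells could be orienting too. If their drift were half my test velocity, I would report only half the response. Evidence for this drift is slight and its mechanism unsettled, so I need to measure it here.

For each donation, I will add untreated droplets and droplets with CXCL1 only inside. The pilot tracks will set my analysis window, and frame spacing will stay constant.

My directional readout, v, will be mean radial displacement per minute. I will change the spreadsheet to v(medium only) − v(untreated), check that the untreated value is about zero, and calculate confidence intervals across donors. Inward movement with CXCL1 only inside would confirm that the cells follow it.

The matched droplets stay, because their mean speed minus untreated speed gives chemokinesis. Their v gets its own column. If that is positive, I will label the old difference a conservative estimate.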